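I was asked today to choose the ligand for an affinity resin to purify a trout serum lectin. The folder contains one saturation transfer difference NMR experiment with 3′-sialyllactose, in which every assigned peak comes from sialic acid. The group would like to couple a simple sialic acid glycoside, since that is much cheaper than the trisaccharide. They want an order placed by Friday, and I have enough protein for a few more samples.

These peaks arise when saturation passes from the protein to nonexchangeable ligand protons within roughly 5 Å, and the ligand carries it back into solution. That leaves me blind to hydroxyl hydrogen bonds. If galactose is held through O4 and C6, the informative protons lie in the crowded region, while H1 and even H3 at the linkage may show nothing.

So the cheap resin could omit around 30% of the interface. Would that matter? Losing just 1.4 kcal/mol weakens affinity tenfold, and an already weak lectin might run straight through. I don't know how common that hidden dependence is, but I can check this protein.

Before ordering, I need to compare 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac, each at 2 mM with 30 µM lectin, 2 s saturation and 288 K.

If the methyl glycoside binds, the cheap ligand deserves a pilot column, and failure of the isomer alone would suggest a clash. If only the parent binds, I should retain galactose and the α2,3 linkage. If both trisaccharides bind but the glycoside fails, I should still retain galactose. I'll confirm by competition, because a tight binder can look negative too.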